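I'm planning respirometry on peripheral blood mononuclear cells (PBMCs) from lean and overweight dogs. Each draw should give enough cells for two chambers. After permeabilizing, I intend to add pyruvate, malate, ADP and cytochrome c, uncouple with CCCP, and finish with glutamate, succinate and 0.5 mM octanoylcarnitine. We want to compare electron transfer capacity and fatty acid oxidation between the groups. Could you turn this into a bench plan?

Most people would start as you have, putting every substrate into one chamber and taking the last plateau as the maximum. In human PBMCs and platelets, however, octanoylcarnitine given after the uncoupler can lower oxygen flux, so that plateau may understate capacity. Whether dog cells respond alike is an open question, but dropping the injection costs little, and your second chamber can supply the fatty acid measurement.

Divide each permeabilized sample in two. Use the first chamber for electron transfer capacity.

1. Add 5 mM pyruvate, 2 mM malate, 1 mM ADP and 10 µM cytochrome c.
2. Titrate CCCP in small steps until flux stops rising.
3. Add 10 mM glutamate and 10 mM succinate.
4. Record the plateau, with no octanoylcarnitine added, and report it as capacity on those four substrates.

Keep the second chamber coupled for fatty acid oxidation.

1. Add 1 mM ADP and 0.1 mM malate, and record the steady flux.
2. Add 0.5 mM octanoylcarnitine, followed by 10 µM cytochrome c.
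3. Subtract the low-malate flux from the flux after cytochrome c.

You would need a pilot only if something obliged you to keep the late injection, such as matching a collaborator's protocol. In that case, bring two halves of one sample to a stable uncoupled plateau, then give one octanoylcarnitine and the other vehicle, ideally repeating with a few dogs. A larger fall with octanoylcarnitine means you should use the rate before the injection. Equal falls mean you should examine the CCCP dose, the vehicle and drift. If neither falls, your original order can stay.

Your comparison of lean and overweight dogs has no such requirement, so end the first chamber's substrate additions at succinate and put the octanoylcarnitine in the coupled chamber for every dog.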